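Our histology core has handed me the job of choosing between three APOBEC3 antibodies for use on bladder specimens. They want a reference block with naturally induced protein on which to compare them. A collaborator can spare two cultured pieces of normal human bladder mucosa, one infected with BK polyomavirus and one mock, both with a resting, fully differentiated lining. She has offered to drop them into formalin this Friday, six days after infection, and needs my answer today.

What this block needs above all is antigen. If I accept Friday, three good antibodies could all look useless. In ureter, APOBEC3 becomes readily detectable only when infection turns cytopathic and cells are extruded. Even a fortnight in, viral staining can be extensive while APOBEC3 is nearly absent.

I will therefore ask her to hold both pieces until roughly day 21. That figure comes from limited ureter work, and bladder may run differently, so I must verify the stage myself. I want to see inclusions, disintegrating nuclei and VP1-positive cells exiting a lining that is still in place.

Then I will try each antibody alongside VP1 at several depths. I expect patches mainly in virus-negative cells bordering the departing ones, and I must not dismiss that pattern as off-target binding. The mock gives me the baseline, and a pellet of cells known to express the target will show whether each stain works.

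If I find neither extrusion nor signal, I will request a longer culture, assuming the mock held up, before rejecting any antibody.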